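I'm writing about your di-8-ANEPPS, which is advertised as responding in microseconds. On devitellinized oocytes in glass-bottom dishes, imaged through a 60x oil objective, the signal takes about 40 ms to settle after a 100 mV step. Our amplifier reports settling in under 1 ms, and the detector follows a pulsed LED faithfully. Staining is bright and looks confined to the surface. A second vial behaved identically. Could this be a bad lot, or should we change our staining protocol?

A bad lot is unlikely, and I would keep your staining protocol. The dye is probably reporting a voltage that really is slow. A devitellinized oocyte lies tightly against glass, so the membrane you image must charge through a thin, highly resistive layer of solution. Your amplifier measures the interior relative to the bath and misses that local delay.

I would try these in order:

1. Compare the centre of the contact with its edge and with free membrane, using a longer working distance objective if necessary. Faster settling away from the glass confirms the cause.
2. To keep the 60x oil objective, coat clean glass for 30 minutes with polyethylenimine (molecular weight 750,000, about 8.6 mg/mL in saline), rinse well and keep it wet. Despite its positive charge, it forms a thin, hydrated cushion that lets current reach the underside. Repeat your step to see how much lag remains.
3. Alternatively, leave the vitelline envelope on, provided you can still focus, or record at the very edge of the contact.
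4. Raise the oocyte on nylon mesh or a spacer so solution can reach underneath. This is the most reliable fix, although you will probably need a water immersion or dry objective.

If free membrane is equally slow, step an unstained oocyte and watch for movement. You can also compare emission bands on either side of the dye's peak with blue excitation. A true voltage signal changes them in opposite directions, whereas movement changes them together.

For submillisecond measurements, a cut-open clamp is the best fallback.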